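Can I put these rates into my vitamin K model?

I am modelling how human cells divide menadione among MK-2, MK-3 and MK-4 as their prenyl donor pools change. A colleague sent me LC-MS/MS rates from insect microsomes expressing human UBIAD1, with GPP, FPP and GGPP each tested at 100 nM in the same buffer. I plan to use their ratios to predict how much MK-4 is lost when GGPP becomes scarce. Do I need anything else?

Ask your colleague for rates at 0, 0.1, 1, 10 and 30 mM added MgCl₂ for each donor, and find out what the original buffer contained.

People routinely supplement this enzyme family with magnesium. In UBIAD1 microsomes, however, GGPP works best without the supplement and is inhibited by it, while GPP and FPP gain activity up to 30 mM. Taking ratios compounds the problem because numerator and denominator move in opposite directions. Your model could inherit an exaggerated share of MK-2 and MK-3.

Quantify the GGPP penalty at each level as 1 − (rate with added Mg²⁺ / rate without). Pay special attention to 1 mM and below, where cellular free magnesium generally lies, although added and free concentrations are not identical. Run the model with each shared-buffer set of rates, and list the individual optima separately, always stating magnesium.

Not all labs see the same behavior. Purified enzyme with abundant GGPP can benefit from magnesium, so have both magnesium and pH rechecked in whichever preparation supplies your parameters. Treat the cellular predictions as provisional.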